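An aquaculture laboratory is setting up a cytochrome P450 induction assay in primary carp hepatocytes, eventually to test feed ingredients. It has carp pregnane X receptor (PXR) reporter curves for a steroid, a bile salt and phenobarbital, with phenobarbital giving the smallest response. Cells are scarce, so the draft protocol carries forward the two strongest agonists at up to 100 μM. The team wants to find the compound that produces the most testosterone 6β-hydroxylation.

Question 1. Can the shortlist be trusted to contain the best inducer?

It cannot, so all three compounds should go forward. A reporter helps locate active concentrations but can put maximal enzyme responses in the wrong order. In zebrafish hepatocytes, one can expect phenobarbital to give roughly double the activity of the stronger reporter agonist androstanol, and a bile salt may do very little. This holds even though zebrafish lack the constitutive androstane receptor. Hepatocytes may clear steroids and bile salts faster than reporter cells do. That explanation is untested and the evidence is thin, so the order in carp must be measured.

Question 2. How should the team obtain that order?

It should center each dilution series on the range active in the reporter and take phenobarbital to about 3 mM, with vehicle and viability controls. Stopping at 100 μM could miss most of its effect. A 48-hour exposure is a reasonable start, subject to confirmation in carp. The team should quantify the 6β product separately and fit activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), with C as concentration, EC50 as the half-maximal concentration and n as the Hill slope. It should then rank the hepatocyte maxima and compare EC50 values between assays as a separate matter.

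Question 3. Which checks make the outcome interpretable?

If a strong reporter agonist induces poorly, the team should measure the parent compound in the medium or replenish it. Disappearance, or better induction after replenishment, would support depletion. Ethoxyresorufin O-deethylase activity should be measured in parallel as a marker of the aryl hydrocarbon receptor. Matching EC50 values for the two activities would implicate that receptor, whereas an unchanged marker and induction at PXR-activating concentrations would provisionally favor PXR. Finally, a second substrate such as flurbiprofen will show whether the ranking depends on the readout.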